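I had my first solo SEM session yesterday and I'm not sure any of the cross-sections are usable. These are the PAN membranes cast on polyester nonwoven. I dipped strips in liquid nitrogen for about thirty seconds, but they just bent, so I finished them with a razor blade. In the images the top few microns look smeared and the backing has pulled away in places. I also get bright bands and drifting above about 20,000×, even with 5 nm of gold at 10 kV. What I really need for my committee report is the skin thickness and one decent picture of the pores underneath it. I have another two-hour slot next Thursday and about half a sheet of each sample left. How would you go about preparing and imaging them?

I'd remove the backing and fracture the PAN layer alone. Polyester nonwoven stays tough in liquid nitrogen, so longer dipping won't make it snap, and the razor almost certainly caused the smearing and separation. Don't use those images for skin thickness.

Practice on one sample before Thursday. Cut strips about 5 by 20 mm, wet them, and gently peel the nonwoven away with fine tweezers. Soak the PAN in ethanol, notch one edge, freeze it for a minute or two, and snap it under the nitrogen with two precooled tweezers. If it won't peel, cut through most of the backing from behind, then freeze and crack the PAN along that line. If your sheets are still wet, exchange through ethanol and then hexane before drying to limit pore collapse. Make three pieces per sample and dry them overnight in a desiccator.

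The bands and drift are most likely charging. Mount each piece upright, with the fracture only about 1 mm above the holder, and run silver or carbon paint nearly to the edge. Let it dry fully, then coat from two angles or with tilt and rotation. Use 3 to 5 nm of platinum or iridium if available, since gold grain can obscure fine pores.

On a field emission instrument, start at 2 to 3 kV with low current, a working distance of about 4 to 5 mm and the in-lens detector. With a tungsten source, try 5 kV. Focus beside your target, then capture using fast, averaged frames. If the pores visibly deform, that is beam damage, so reduce the dose.

Take an overview, the pores at 10,000 to 20,000×, and the skin at around 50,000×, viewed square on. Measure at least five places per piece and report the mean and spread as apparent skin thickness, since the boundary is gradual. If fracturing still fails, ask the facility about cryo-ultramicrotomy or cooled ion milling.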